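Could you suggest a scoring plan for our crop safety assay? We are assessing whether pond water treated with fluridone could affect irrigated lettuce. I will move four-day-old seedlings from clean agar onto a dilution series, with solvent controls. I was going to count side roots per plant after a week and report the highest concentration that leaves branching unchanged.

Your totals could make an active concentration look harmless. In Arabidopsis, fluridone adds side roots to previously formed root, seemingly through a short-lived auxin increase, while later growth bears fewer. These changes can offset each other. Lettuce may differ, so use your first run to check.

Ink each tip's position at transfer and photograph daily. Around three to four days later, tabulate counts and lengths above and below the ink, comparing each portion with its control. Keep both portions, because new growth alone hides any stimulation. Call branching unchanged only if neither shifts over time.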